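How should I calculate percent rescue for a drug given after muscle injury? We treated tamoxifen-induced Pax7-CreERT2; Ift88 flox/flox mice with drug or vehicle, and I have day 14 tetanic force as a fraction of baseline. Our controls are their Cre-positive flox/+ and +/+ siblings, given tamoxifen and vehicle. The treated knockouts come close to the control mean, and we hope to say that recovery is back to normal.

Take the flox/+ siblings out of your control mean first. Losing one Ift88 copy in adult muscle stem cells can reduce ciliation and regeneration, so including them shrinks the knockout deficit and flatters your drug.

Calculate percent rescue as 100 × (treated knockout − vehicle knockout)/(control − vehicle knockout), using only Cre-positive +/+ controls. If pooling hid a third of the deficit, a two-thirds rescue would look complete. Evidence on the size of the heterozygote deficit is thin, so plot those mice separately to see where yours fall.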